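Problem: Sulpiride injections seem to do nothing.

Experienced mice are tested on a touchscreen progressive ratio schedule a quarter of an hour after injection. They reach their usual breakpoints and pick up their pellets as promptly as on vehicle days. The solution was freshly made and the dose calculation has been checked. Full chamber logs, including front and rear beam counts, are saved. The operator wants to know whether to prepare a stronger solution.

Check spontaneous activity before changing the dose. Divide each beam's count by that session's minutes and compare with the same mouse's vehicle rates. Dopamine antagonists can reduce roaming while sparing heavily trained actions, including pellet pickup, so normal performance does not show that the injection failed. If rates are down, regard the drug as active and pilot a wait of about 40 minutes first. Evidence for this pattern is sparse, so verify it in your own animals. Reduced roaming alone does not demonstrate an action in the brain.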